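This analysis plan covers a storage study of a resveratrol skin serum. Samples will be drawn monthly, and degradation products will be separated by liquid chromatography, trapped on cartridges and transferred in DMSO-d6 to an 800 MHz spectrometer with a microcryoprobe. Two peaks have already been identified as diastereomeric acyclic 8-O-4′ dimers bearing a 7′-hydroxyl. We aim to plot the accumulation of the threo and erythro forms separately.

Labeling peaks by J(7′,8′) could count erythro material as threo, because both give roughly 6 Hz in DMSO-d6. Neither higher field nor ROE data will fix this. We will instead compare C-7′ and C-8′ under identical conditions, locating them by HSQC and HMBC. The isomer with both carbons about 0.5–1 ppm further downfield will provisionally be designated threo. We will then remeasure both in acetone-d6, expecting H-8′ doublets near 7 Hz for threo and 6 Hz for erythro. The curves will carry tentative labels unless both criteria agree.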